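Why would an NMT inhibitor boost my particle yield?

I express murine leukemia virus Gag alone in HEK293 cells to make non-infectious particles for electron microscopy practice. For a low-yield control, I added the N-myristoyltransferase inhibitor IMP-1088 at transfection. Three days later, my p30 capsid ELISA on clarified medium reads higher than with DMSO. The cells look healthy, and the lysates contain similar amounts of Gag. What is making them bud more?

Best answer: Pellet the particles and measure their Gag separately, because you may have far fewer of them. Your ELISA counts soluble and particle-associated antigen alike. Without myristate, Gag assembles poorly at membranes, yet it may still leave the cell and raise the reading.

Clear the medium at 3,000 g for 10 minutes and save some for ELISA. Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C, then blot equal proportions of each pellet. Divide treated by DMSO values for total, pelleted and cellular Gag. A higher total with a weaker pellet and steady lysate points to blocked assembly with soluble release. Measure viability too, since dying cells spill Gag.

If the pellet is blank, spike a treated sample with DMSO medium and spin again, which should restore the band.

With HIV-1 Gag in macrophage-like cells, the total can roughly triple while particles become undetectable. That evidence is narrow and may not transfer to your Gag, so assay the layer above the cushion to check for soluble antigen.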